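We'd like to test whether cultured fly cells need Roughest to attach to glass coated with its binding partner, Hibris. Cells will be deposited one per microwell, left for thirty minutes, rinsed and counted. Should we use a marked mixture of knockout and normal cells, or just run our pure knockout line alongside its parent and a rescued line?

Off-target editing would be the standard concern, but your rescued line controls for it. Removing an adhesion protein from a whole population does resemble a design that misleads in the retina. There, cells can rearrange normally when all lack Roughest, yet fail when only certain ones do, probably because competing junctions become unbalanced. That is why retinal work needs mosaics scored by position.

Such an imbalance needs cells that touch, and yours sit alone in their wells. Each faces only the coated glass, so mixing genotypes would create no unequal junctions.

Use the pure lines. Give all three the same coating and rinse, repeat on separate days, and compare the fractions that remain attached.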